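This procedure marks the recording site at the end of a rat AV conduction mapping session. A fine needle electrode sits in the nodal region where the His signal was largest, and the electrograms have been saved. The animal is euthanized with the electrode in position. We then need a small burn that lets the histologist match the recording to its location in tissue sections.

Most people would pass current through the needle already there, and that is correct. Adhesion and fatal bleeding on withdrawal justify blunt surface tips in living rats, but this animal has no circulation.

1. Confirm death, which removes the hemorrhage risk.
2. Apply a brief marking current without moving the needle, so the burn matches the recording depth.
3. Ease the needle out and fix the heart promptly to preserve the track.
4. Inspect your first sections before standardizing settings, because lesion results differ from lab to lab.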